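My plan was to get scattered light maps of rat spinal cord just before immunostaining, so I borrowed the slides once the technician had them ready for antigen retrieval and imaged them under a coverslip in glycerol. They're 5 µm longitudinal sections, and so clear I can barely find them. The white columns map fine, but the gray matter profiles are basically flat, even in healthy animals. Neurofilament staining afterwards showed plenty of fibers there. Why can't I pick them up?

The likeliest reason is that the slides had already been dewaxed, so borrow them earlier, while they're still in paraffin. The signal comes from refractive index differences, which wax probably increases around fine fibers. Dewaxed, unstained sections are almost transparent, and glycerol, at about 1.47, may suppress scattering further by approaching the index of the remaining protein. Packed parallel axons in the columns still add up to a signal, but fine gray matter fibers don't. Neurofilament staining detects them regardless of how well they scatter.

Geometry probably contributes too. Gray matter fibers run in many directions, and many pass steeply through a longitudinal section, so their profiles can average out.

How much wax helps in cord is uncertain, so I'd try this on a spare slide:

1. Scan it before dewaxing, dry and without a coverslip. This usually scatters much more strongly and leaves the immunostaining unaffected. Check the surrounding wax for knife marks or texture that could mimic fibers.
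2. After dewaxing and rehydration, scan the same field coverslipped in PBS, whose index of about 1.33 gives a larger mismatch than glycerol, though perhaps not enough. Keep it wet, and float the coverslip off in buffer afterwards.
3. Scan it once more in glycerol. If gray matter peaks appear only in wax, dewaxing is the cause. If they survive in PBS and vanish here, the medium matters too. Scan all animals at the same stage.

For each scan, set the exposure for gray matter and average four to eight frames per angle, taking a shorter exposure for the columns if they saturate. Compare the raw profiles, since peak thresholds can hide a weak signal.

If the gray matter gets brighter but stays flat even in wax, mixed or steep fibers are the likelier limit. Use smaller pixels with minimal smoothing, and try transverse sections, where commissural fibers and axons leaving the ventral horn lie more nearly in plane. Rescanning your stained slides may also recover some gray matter orientations. As a fallback, structure tensor analysis of your neurofilament images, using OrientationJ in Fiji, will give orientations from the slides you already have.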